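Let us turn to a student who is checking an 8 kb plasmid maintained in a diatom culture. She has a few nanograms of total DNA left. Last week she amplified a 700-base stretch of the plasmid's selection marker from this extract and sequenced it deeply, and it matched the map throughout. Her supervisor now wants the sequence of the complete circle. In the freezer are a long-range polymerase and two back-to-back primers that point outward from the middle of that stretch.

Those primers sit inside a region she has already read, from the same extract, using primers that bound elsewhere. That settles the design.

Remember when outward primers cause trouble. They replace about 50 template bases with oligo sequence, which matters if their product is your only evidence for those bases. You would then use PrimeSTAR GXL with an inward pair spanning about 130 bp, because it yields a full-circle product as well as the short one, with both sites copied internally. Our student has no unknown bases under her primers, so she should use the pair she owns.

She runs the usual long-range PCR, with extension suitable for 8 kb and a water control. She checks the product on a gel, purifies it and sequences it. She trims off the primers and assembles the reads together with last week's sequence, which bridges the gap and closes the circle. Then she maps the reads back to look for variants and sudden changes in depth. Every position is now supported by sequence copied from her sample.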